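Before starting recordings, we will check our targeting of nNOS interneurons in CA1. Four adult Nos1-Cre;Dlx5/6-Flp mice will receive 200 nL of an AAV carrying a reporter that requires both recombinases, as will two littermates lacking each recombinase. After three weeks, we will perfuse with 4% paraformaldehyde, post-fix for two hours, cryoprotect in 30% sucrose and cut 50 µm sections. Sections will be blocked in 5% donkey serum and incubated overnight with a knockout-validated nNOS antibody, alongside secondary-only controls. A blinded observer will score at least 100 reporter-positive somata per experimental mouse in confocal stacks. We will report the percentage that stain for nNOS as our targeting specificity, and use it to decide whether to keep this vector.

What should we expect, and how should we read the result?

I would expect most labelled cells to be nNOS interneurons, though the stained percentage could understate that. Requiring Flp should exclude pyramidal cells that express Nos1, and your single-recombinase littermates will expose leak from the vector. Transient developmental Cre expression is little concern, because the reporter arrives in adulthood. Knockout validation and secondary-only sections deal with false staining, but what shows that a cell containing nNOS will stain after this fixation? Nothing in the plan does. Cross-linking can hide epitopes, and every hidden cell would be scored as a targeting error.

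How much that matters for a given antigen has to be found at the bench. For hippocampal nNOS, routine 4% paraformaldehyde can leave half or more of correctly targeted somata unstained, whereas brief 1% fixation tends to reveal many of them. A short post-fix cannot be assumed to help after 4% perfusion. The evidence is limited, and the effect may vary with antibody.

I would fix additional injected mice briefly in 1% paraformaldehyde, avoiding 4% even at perfusion, and stain both sets together. Use thin confocal planes, because light fixation also reveals nNOS in neighbouring pyramidal cells. Report each percentage with its fixation, as a lower bound. If overlap is high after light fixation and the littermates are blank, keep the vector.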